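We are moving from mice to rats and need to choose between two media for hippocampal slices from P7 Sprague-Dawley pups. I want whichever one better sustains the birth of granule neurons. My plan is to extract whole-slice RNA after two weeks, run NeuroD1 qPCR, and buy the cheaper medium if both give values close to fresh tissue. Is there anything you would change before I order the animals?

Change the target, because both media could pass your test with hardly any neurogenesis left. In mouse slices, two weeks of culture can leave bulk NeuroD1 almost untouched while granule cell births drop roughly tenfold. Its specificity in vivo gives no assurance for rat cultures either.

Make DCX your main candidate and Hes5 your second. In untreated mouse slices, they decline by about half within three days and end at 20–30% of their starting levels. The evidence is slim even for mice, so establish the pattern in rats yourself.

Pool four to six slices per sample at dissection and, for each medium, on days 1, 3, 7 and 15. With ΔCt defined as target Ct minus reference Ct, plot 100 × 2^−(ΔCt − mean day 0 ΔCt).

Let cell counts decide the purchase, since a medium might alter DCX without preserving new neurons. In each medium, expose separate slices to BrdU over days 0–2 or 7–9, grow them for 14 further days, and count cells positive for both BrdU and Prox1 per dentate area. Keep only transcripts that follow those counts.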